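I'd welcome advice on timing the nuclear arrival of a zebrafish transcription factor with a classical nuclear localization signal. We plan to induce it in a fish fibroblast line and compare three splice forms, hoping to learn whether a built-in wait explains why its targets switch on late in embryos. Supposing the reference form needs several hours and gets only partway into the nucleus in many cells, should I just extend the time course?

A longer time course would describe the wait without showing whether it is built into the protein. Entry times can change with the supply of an import factor. The fly proteins PER and TIM enter late and incompletely in a particular S2 subline, and do so sooner and more fully with added importin α1, although raising that importin in the animal does not shift its behavioral period. Whether your fibroblasts do anything similar is a question for a pilot experiment.

Pick the importin α with the best evidence for carrying your factor, and put its complete coding region under a constitutive promoter. Retain the importin-β-binding domain, which it needs to drive import. Co-transfect your inducible reference form with this plasmid or a matching amount of empty vector. Fix at two, four and eight hours, conceal the labels, and sort at least 100 cells per condition into nuclear, uniform and cytoplasmic classes.

Should the importin make no difference, omit it. Should entry come earlier or go further, report its sensitivity to importin dose and compare all three splice forms under both conditions.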